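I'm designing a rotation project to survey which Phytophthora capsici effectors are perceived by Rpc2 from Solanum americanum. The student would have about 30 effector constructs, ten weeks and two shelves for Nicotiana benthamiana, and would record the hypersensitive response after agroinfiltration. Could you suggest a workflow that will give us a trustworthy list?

Most people would mix Rpc2 with each effector in wild-type leaves, then try a gentler promoter when everything died. Rpc2 triggers the plant's resident NRC helpers on its own, however, and it does so under the SaNRC4a promoter as well as 35S. Have the student do this instead.

1. Infiltrate Rpc2 alone and empty vector into wild-type and nrc2/3/4 leaves at a few densities. Expect Rpc2 to kill only the wild type.

2. In the knockout, combine Rpc2, 35S-driven S. americanum NRC2 and one effector at OD600 0.2. Score three days later. Hits should die clearly, while Rpc2 plus helper without effector stays green.

3. Check that each hit fails to kill when an unrelated sensor replaces Rpc2 beside the same helper.

4. Since the knockout assay may overlook effectors, also co-express Rpc2 and the candidates in the susceptible S. americanum accession SP2271, at OD600 0.5, scoring on day five. Include PcE99, the effector linked to Rpc2's P. capsici resistance, which gives a response there.

Request both seed lines and the helper construct before the student arrives.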